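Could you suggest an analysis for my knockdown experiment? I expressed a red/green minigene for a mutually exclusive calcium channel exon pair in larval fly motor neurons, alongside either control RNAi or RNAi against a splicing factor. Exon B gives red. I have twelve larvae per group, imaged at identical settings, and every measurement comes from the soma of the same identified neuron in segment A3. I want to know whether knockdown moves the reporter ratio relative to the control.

A straightforward comparison of the groups will work. These reporters can mislead when terminal measurements are compared or pooled with somatic ones, since terminals may favor the dominant exon more strongly. All your values come from the soma of one neuron type, so that difference cannot separate your groups. You also want a relative change in one construct, so a constant difference in red and green detection divides out.

1. Outline the somata with genotype concealed, leaving out saturated pixels and aggregates.
2. Subtract local background from both channels, and confirm that the weaker signal stays clearly above it.
3. Calculate log2(red/green) for each cell, and average the left and right cells to obtain one value per larva.
4. Compare the groups with a two-sided Welch's t-test.
5. Raise 2 to the power of the knockdown mean minus the control mean, and transform the confidence limits in the same way.

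Report this as the fold change in the somatic reporter ratio. A value above one means that knockdown moves the readout toward exon B.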